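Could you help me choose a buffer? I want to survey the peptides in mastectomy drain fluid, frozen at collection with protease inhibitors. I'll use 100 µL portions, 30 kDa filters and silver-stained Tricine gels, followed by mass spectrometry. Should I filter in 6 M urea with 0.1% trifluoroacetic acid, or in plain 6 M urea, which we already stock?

Degradation in storage is the usual worry, but your inhibitors and prompt freezing address that. I would look instead at the fraction you throw away. A cleanup removes whatever is attached to its intended catch, leaving a depleted sample. In detergent-free worm homogenates, a debris spin pulls down membrane-bound proteins, which then seem scarce on a blot.

Your filter probably does something comparable, holding back peptides stuck to large proteins or to the membrane. You could mistake a rich fluid for a poor one.

Choose the acid. Urea alone gives few bands and fewer identifications, while 0.1% trifluoroacetic acid or 0.05% RapiGest improves both. Mix each portion with 300 µL of fresh buffered 8 M urea, include the additive, and allow 30 minutes before spinning. If you do try plain urea and get a thin pattern, extract another aliquot with additive before drawing conclusions.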